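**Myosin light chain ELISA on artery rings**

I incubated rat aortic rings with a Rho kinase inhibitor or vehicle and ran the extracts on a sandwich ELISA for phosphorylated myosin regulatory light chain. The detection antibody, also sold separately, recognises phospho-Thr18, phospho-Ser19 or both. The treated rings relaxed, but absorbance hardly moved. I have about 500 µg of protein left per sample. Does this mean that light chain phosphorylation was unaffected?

**Best answer**

An antibody that accepts either phosphate keeps counting a molecule that has gone from two phosphates to one. Your wells therefore sum two forms that can change in opposite directions. That may or may not have happened here, but you can find out with your leftover extract.

Pick a protease that keeps Thr18 and Ser19 together with the epitope intact. Digest 100–200 µg per sample, using equal protein, and spike every digest with identical amounts of heavy synthetic peptide for each form. Desalt, then enrich on beads coupled to your detection antibody, checking that it recovers the standards. On MALDI, the double form appears 79.97 Da above the single.

For each form, calculate:

Fold change = (endogenous/heavy in treated rings) ÷ (endogenous/heavy in controls)

Divide by the corresponding change in an unmodified light chain peptide, captured on its own beads with its own standard. Less double form with more single form means the ELISA hid a response. Don't read occupancy from relative peak heights, and use MS/MS if you need to locate the lone phosphate.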